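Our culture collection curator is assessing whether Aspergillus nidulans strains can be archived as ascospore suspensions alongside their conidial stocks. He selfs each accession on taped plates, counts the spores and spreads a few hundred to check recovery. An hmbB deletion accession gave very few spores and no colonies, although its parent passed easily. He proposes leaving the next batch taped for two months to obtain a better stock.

His proposal keeps the condition that suppresses yield and adds a wait that the spores are unlikely to survive. This mutant produces tiny, almost barren cleistothecia under tape and on ordinary unsealed plates. The most useful change is to combine deep agar with an unsealed lid.

1. Dispense 40–45 mL of complete medium per 9 cm dish for the accession and its veA-matched parent. Add a minimal-medium set if practical.
2. Inoculate so that each colony retains a free edge. Keep the dishes lidded but unsealed at 37 °C in total darkness, avoiding airtight containers and watching for drying.
3. Set up taped and standard-depth unsealed dishes too. The evidence is thin, the need for intermediate oxygen is inferred, and his dishes may require a different volume.
4. Assign separate plates to two, four and six weeks. Spore content rises from roughly a thousand per body to a hundred thousand over that span, while viability drops from around one in a hundred to effectively zero. Four weeks gives a fair yield with some survivors.
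5. Pick the few full-sized bodies from the periphery. Record them and the miniatures separately, including how frequent each kind is.
6. Clean and measure at least ten, crush each alone, and count its ascospores microscopically. Exclude the reddish granular material found in defective bodies.
7. Plate 100,000 mutant spores or more, combining bodies if necessary. At four weeks fewer than one in a thousand may grow, so a few hundred could easily yield nothing. Calculate percentage viability as 100 × colonies / ascospores plated.
8. Confirm that the parent gives bodies of about 180–300 µm with 100,000 to a million spores, roughly 30% viable. Log volume, closure, age and picking position.

Even this setup will not restore normal viability, so conidia should remain the primary stock for this accession.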